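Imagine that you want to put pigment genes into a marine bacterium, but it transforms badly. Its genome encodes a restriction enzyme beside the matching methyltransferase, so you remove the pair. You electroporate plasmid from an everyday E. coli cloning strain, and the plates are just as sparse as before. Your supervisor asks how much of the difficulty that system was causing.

You cannot tell yet. Methylation also regulates genes, and erasing it can awaken a nuclease that cuts methylated plasmids. You may have opened one gate and shut another.

So disable the endonuclease alone. With unprotected plasmid, that strain's efficiency divided by the wild type's is your fold restriction.

Then question the double mutant. Does it accept plasmid grown in itself far better than plasmid grown in the wild type? Does putting back the methyltransferase help only the methylated DNA? Two yeses point to a replacement barrier. Nobody knows how common this is, which is why you check.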